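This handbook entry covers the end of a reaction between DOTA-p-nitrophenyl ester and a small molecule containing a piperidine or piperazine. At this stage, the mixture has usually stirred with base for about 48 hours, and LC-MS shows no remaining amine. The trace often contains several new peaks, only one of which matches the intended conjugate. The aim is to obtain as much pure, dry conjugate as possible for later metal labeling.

1. Identify the extra peaks before starting the workup. Search for neutral masses equal to the amine plus 386.18, and then for additions of 121.02, 242.04 and 363.06. These additions indicate surplus p-nitrophenyl groups on the chelator. Such species should elute after the conjugate on C18, with doubly charged ions at intervals of 60.5. Check every reaction, since their origin is unknown and their abundance may vary between reagent batches. If they are absent, go to step 6.

2. Confirm that the ligand tolerates warm base, using an aliquot if necessary. Antibodies and other sensitive ligands must not receive this treatment.

3. **Stir the unworked mixture at 70 °C for 3 hours.** The surplus groups are heat-labile, so this turns the adducts into the desired compound. Purifying as soon as the amine is gone sacrifices their entire share of the yield. Do not concentrate or acidify first, because the groups are presumed to be esters and should cleave more slowly without base.

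4. Analyze a cooled sample. Loss of the adducts together with growth of the product confirms recovery. Free p-nitrophenol proves little, because unused reagent releases it too.

5. Extend the heating if adducts survive, since 3 hours is a practical starting point and not an established optimum. Sample every hour and stop at any sign of decomposition. Adding a little water to a very dry reaction is plausible but unproven, so test it on an aliquot.

6. Evaporate the solvent from the cooled mixture and separate it by C18 HPLC, using water and acetonitrile containing 0.1% TFA. Record 317 nm so that you can keep p-nitrophenol out of the product.

7. Lyophilize the pooled fractions of at least 95% purity. Exclude any containing adducts or metal complexes, because the labeling step needs an unmodified, empty chelator.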